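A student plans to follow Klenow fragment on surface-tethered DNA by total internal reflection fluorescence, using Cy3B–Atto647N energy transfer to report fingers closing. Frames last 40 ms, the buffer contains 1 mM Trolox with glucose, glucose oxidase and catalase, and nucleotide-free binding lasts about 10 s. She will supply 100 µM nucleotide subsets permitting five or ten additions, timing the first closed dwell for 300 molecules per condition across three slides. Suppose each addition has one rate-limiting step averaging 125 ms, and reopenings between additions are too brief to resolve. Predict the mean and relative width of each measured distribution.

Because the reopenings are unresolved, each closed dwell you measure is the sum of five or ten exponential waits. That gives a gamma distribution with a mean of N × 125 ms and a standard deviation of √N × 125 ms.

Bleaching or dissociation could cut dwells short, but would need to occur within a few seconds to reshape the distributions substantially. Taking the 10 s binding time as a rough guide, only about 6% and 12% of runs would be interrupted, and these dyes should be stable, with little blinking, in Trolox and oxygen scavenger. Dwells that end in a visible reopening would be biased short by only about 1%. Frame timing matters even less, since a few tens of milliseconds of uncertainty adds almost nothing to spreads of hundreds.

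You should expect a mean of about 0.63 s for five additions, with a standard deviation of 0.28 s and a relative width of 0.45. For ten, expect about 1.25 s, with a standard deviation of 0.40 s and a relative width of 0.32. Both distributions will be peaked and right-skewed, with the ten-addition one more symmetrical and relatively narrower by √2.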